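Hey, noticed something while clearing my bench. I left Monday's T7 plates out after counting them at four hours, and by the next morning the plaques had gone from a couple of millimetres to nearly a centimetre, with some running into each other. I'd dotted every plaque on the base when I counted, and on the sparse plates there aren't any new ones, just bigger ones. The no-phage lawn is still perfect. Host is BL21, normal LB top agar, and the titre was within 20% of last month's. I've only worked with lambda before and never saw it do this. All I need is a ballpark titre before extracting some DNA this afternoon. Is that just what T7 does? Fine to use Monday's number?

Yes, that's just what T7 does, and Monday's number is fine to use. Lambda plaques largely stop expanding as the lawn reaches stationary phase, whereas T7 keeps spreading through an ageing lawn, so centimetre-wide plaques overnight are normal, even on the bench.

Four hours was a sensible time to count. Your dots show that you didn't miss any late plaques, the control lawn is healthy, and a 20% difference from last month is within ordinary plating variation. A stock kept in the fridge won't have changed meaningfully since Monday, so go ahead with the extraction.

For estimating yield, 10^10 PFU of T7 contains about 0.4 micrograms of DNA before extraction losses.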